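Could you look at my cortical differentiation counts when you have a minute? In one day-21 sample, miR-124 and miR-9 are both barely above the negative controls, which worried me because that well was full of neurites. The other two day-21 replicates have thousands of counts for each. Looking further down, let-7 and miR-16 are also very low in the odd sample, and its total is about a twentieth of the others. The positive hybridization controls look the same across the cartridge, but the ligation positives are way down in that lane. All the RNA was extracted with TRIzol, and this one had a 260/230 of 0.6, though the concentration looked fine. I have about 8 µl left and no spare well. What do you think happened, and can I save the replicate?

Most likely, guanidine or phenol carryover inhibited ligation. The low 260/230 and failed ligation positives with normal hybridization controls all fit, so your neurons are probably fine. Exclude this lane, since normalization can't repair it, but the RNA is probably salvageable.

- Dilute to 100 µl, add 10 µl of 3 M sodium acetate, 1 µl glycogen and 300 µl ethanol, and leave overnight at -20 °C.
- Spin cold at full speed for 30 minutes, wash twice with cold 80% ethanol, and resuspend in 6 µl water. A cleanup column that retains small RNAs also works.
- Requantify by Qubit, since phenol inflates absorbance, and rerun 100 ng in 3 µl alongside a good replicate.

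If too little survives, measure miR-124, miR-9 and miR-16 by qPCR across all three samples.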